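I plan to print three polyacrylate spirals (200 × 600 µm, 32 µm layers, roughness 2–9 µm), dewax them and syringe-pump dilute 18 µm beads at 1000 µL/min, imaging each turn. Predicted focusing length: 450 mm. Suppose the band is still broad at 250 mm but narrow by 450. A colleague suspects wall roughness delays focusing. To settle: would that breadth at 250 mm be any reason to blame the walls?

At 250 mm the beads have travelled only about 56% of the predicted focusing length, so they should still be migrating towards their equilibrium positions, even between perfectly smooth walls. Roughness of 2–9 µm is at most about 5% of the channel depth, and it could conceivably disturb beads near a wall. If it delayed focusing appreciably, however, the band would remain broad at 450 mm and beyond. Here it has narrowed by the predicted distance, leaving no delay to explain. So no, the breadth at 250 mm is no reason to blame the walls. It is what normal, unfinished focusing looks like.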